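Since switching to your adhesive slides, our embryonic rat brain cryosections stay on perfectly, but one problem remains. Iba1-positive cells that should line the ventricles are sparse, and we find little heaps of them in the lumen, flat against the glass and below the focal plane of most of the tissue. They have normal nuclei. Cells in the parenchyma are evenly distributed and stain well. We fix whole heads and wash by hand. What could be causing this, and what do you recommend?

Most likely, these are ventricular macrophages that come loose during processing and are then caught by the adhesive glass. They are only lightly attached to the ventricular wall, whereas parenchymal cells are held in place by tissue. Their position beneath the section's focal plane fits this well.

To find out when they move, image a freshly mounted section with a gently applied drop of DAPI, without a coverslip, then image the same ventricle after staining. New heaps implicate washing, while heaps present from the start point to an earlier step.

Whole heads and gentle washes do not reliably protect these cells, and bare floating sections lose them too. For surface counts, I would cover them with agarose before staining:

1. Fixative enters whole heads slowly, especially in older embryos, so open the skull and fix overnight at 4°C in fresh 4% PFA, using about 20 times the tissue volume.

2. Embed the brain in agarose with the ventricles unopened and cut vibratome slices about 500 µm thick.

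3. With minimal transfers and rinses, drop 2 to 3% low-melting agarose near 37°C onto each slice. Apply a coverslip, let it set, and remove the coverslip. This second embedding holds the cells that cutting exposed.

4. Stain within the gel, starting with one to three days per antibody. Count by confocal microscopy away from the cut faces, where labeling is even.

This is a mouse method with limited validation, so pilot it with Iba1 in your rats, checking for bare patches and clumps. Some free macrophages are normal in embryonic ventricles, particularly near the choroid plexus, so record those separately.

Keep using the adhesive slides for parenchymal counts. Cryoprotect in 30% sucrose until the tissue sinks, cut at 20 to 30 µm, dry for 30 to 60 minutes, post-fix in 4% PFA for 10 minutes, and wash in still buffer. Treat existing counts along the ventricular wall as probable underestimates, with losses too uneven for a correction factor.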